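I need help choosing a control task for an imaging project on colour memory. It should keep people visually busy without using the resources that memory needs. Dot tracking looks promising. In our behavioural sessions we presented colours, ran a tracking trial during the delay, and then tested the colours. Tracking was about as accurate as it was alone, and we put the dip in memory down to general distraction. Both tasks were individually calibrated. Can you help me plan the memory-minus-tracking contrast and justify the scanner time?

Your tracking trial ran entirely inside the memory delay, and that is the arrangement in which a shared resource can leave tracking intact. Participants may favour the dots and sacrifice the colours, even after calibration and without an earlier response interfering. If the tasks do overlap, your subtraction could remove the very activity you want. Settle this outside the scanner first.

Above all, align the tasks from beginning to end. Present the coloured discs for about 1.2 seconds while rings identify five of ten black dots. Then take away the rings and leave the discs white and still during several seconds of motion, with at least 2.5 degrees between objects. When motion ends, ring one dot and recolour the discs simultaneously. Make the dot a target on half the trials, and introduce one new colour on half. Only after both probes are visible should a random prompt specify the one answer required.

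For baselines, use the same displays and say which set to ignore. Before the main sessions, recalibrate speed and set size individually with about 50 broadly spread trials and 50 near threshold per task. Target 70% correct, anticipating 75% with practice.

Obtain roughly 250 responses per task and load per participant, and fit individual logistic regressions containing task, load and their interaction. Calculate each cost as logit(single) − logit(dual), with logit(p) = ln[p/(1−p)]. For scale, 0.6 corresponds to falling from 75% to 62%. Check for ceiling baselines and for people whose direction differs from the average, especially as this approach has only modest evidence behind it.

If both tasks lose accuracy, you cannot describe tracking as a resource-free control. The overlap might lie in encoding, so it would not prove common storage. Separate encoding periods help with that narrower question, but spared tracking is then weak evidence. If only memory declines, investigate priority before booking scans.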